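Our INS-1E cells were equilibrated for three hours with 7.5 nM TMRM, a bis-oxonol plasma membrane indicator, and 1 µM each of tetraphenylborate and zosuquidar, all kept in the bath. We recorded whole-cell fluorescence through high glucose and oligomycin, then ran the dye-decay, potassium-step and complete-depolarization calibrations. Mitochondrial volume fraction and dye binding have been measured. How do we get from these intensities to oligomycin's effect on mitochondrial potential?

At 7.5 nM, TMRM does not quench, and that determines what the light means. Start with

F_cell = F_mitochondria + F_cytosol.

With a quenching load of rhodamine 123, one assumes that the first term is fixed, giving ΔF_cell = ΔF_cytosol. Oligomycin can break that assumption by dimming the mitochondria, which makes a nuclear readout necessary. Your measurement makes no such assumption, so whole-cell regions are appropriate.

Without quenching, light is proportional to dye content:

F_cell ∝ (1 − v)C_cytosol + v·b·C_matrix.

Here v is the matrix volume fraction, b accounts for relative binding, and C is free dye concentration. At equilibrium and 37°C,

C_matrix = C_cytosol × 10^(|Δψ_m|/61.5 mV).

Hyperpolarization therefore brightens the cell at a given cytosolic concentration. That concentration itself follows plasma membrane potential with a delay, which is why you need the bis-oxonol signal and a kinetic model.

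Proceed with the standard analysis. Subtract background, calibrate plasma membrane potential, and apply the dye-redistribution model using your decay, volume and binding measurements. Then compare the potentials in millivolts before and after oligomycin.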